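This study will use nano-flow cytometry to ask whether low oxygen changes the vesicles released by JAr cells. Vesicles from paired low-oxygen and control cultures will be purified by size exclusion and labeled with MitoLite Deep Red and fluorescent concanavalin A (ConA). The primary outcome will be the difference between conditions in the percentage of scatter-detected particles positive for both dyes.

Samples will receive MitoLite first and ConA afterward, initially one hour into a two-hour dark incubation. In nanoparticle tracking, adding these dyes together nearly abolishes the MitoLite signal from JAr vesicles, concealing double positives. Whether cytometry shares this problem is unresolved.

We will therefore compare each channel's positive fraction with a single stain matched for dose, volume and exposure time. Losses exceeding replicate variation will mark double positives as underestimates and prompt us to try less ConA or longer MitoLite incubation. Both conditions will then follow the same sequential protocol.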